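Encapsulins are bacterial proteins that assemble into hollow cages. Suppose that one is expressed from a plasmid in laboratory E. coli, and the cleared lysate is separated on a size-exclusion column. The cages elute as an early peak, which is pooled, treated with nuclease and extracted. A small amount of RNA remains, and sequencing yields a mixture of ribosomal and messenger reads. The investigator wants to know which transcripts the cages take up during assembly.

The answer requires a second purification, from cells carrying the empty plasmid. A column sorts by size, so cellular complexes can elute with cages and may shield their own RNA. When cages hold little, this background can supply most of the reads.

1. Process equal numbers of expressing and empty-plasmid cells in parallel, ideally three times.
2. Collect the same elution volumes from both, whether or not the control shows a peak. Digest, extract and sequence identically, recording yields.
3. Compare counts in edgeR. Enrichment is roughly cage counts per million (CPM) divided by control CPM. Begin by requiring eightfold enrichment and an adjusted p below 0.01.
4. Measure candidates and rRNA by RT-qPCR on equal fraction volumes, since matching proportions can hide different amounts.
5. Open the cages and check that candidates become nuclease-sensitive. Treat the control likewise, because disruption can expose RNA in cellular complexes too.

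Describe unenriched transcripts as indistinguishable from background, although nonselective capture remains possible. Support for this approach is limited and comes from density gradients, so measure the background on your own column.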